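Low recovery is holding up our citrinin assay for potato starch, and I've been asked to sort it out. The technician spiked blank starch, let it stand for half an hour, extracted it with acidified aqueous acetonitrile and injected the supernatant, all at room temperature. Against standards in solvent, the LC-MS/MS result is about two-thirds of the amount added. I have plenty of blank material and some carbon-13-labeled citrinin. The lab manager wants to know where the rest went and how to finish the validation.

Citrinin going missing in starch makes me think of covalent binding, but that reaction is driven by heating, as in baking. For that question I would heat it with real starch, digest with α-amylase and seek the conjugates that have lost water and CO₂, avoiding methyl glucoside because it can consume citrinin without revealing them. Our samples never left room temperature. This is a routine matter of extraction efficiency or ion suppression, and I can separate the two in the normal way.

1. I'll prepare three sets in triplicate at the same nominal final concentration. Set A is standard in solvent, set B is blank extract spiked after extraction, and set C is starch spiked before extraction. An unspiked extract will reveal any background.
2. I'll match the final solvent composition, inject in mixed order, and check retention times and qualifier ion ratios.
3. From the mean areas, I'll calculate the matrix factor as B/A, extraction recovery as C/B, and overall process efficiency as C/A. The technician's figure is only that last ratio, which combines both effects.
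4. If B/A is low, the citrinin is present but its signal is suppressed. I'll dilute the extract or improve the separation, and correct what remains with the labeled standard.
5. If C/B is low, citrinin is being left behind. I'll try more solvent, longer shaking or a second extraction, and check for losses on the tubes by taking a standard through without starch.
6. With the conditions settled, I'll add labeled citrinin before extraction and calibrate on area ratios. I'll then establish recovery and precision at three levels on separate days, along with linearity and the quantification limit.

The three sets should answer the manager's question in an afternoon. I'll write up the validated procedure as an assay for free citrinin in potato starch.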